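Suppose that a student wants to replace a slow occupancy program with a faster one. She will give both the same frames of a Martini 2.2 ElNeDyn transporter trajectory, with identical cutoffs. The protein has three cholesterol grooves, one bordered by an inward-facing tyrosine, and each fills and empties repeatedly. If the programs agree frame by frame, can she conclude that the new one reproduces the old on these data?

Sampling noise is no concern, because the frames are identical. The case does resemble a risky one, in which a model fixes a scaffold while the measured quantity depends on loose parts. A tyrosine can swing into the membrane, unseen by backbone RMSD, and considerably change cholesterol binding. Claims about real sites therefore require checking side chains against the atomistic structure and restraining artificial flips throughout production.

To mislead, however, a flip must affect the claim being made. Hers concerns two calculations on one set of coordinates, and any flipped ring reaches both alike. She should run the comparison as planned, with no added restraint, and accept agreement as showing that the new program reproduces the old.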